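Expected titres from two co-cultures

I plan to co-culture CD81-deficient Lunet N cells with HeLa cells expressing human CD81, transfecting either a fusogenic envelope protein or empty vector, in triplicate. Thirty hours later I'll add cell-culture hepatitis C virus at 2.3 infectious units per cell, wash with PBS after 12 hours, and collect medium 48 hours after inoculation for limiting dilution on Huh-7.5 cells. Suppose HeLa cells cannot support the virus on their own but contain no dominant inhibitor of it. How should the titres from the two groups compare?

Your two cell types each lack something the other supplies. Lunet N cells support replication and assembly but lack CD81 for entry, while HeLa cells provide CD81 but cannot complete the cycle. With no dominant inhibitor, fused cells should have everything needed.

The main concern is that leftover inoculum, or rare entry into unfused Lunet N cells, could pass for new production. At 2.3 infectious units per cell, some virus may survive washing. However, both groups receive the same inoculum, wash and Lunet N cells, so this background should be similar. Would it really cancel? Fusion could alter how much virus sticks to the monolayer, but retention would have to rise many times over to mimic productive infection. That is unlikely after washing and another 36 hours of decay at 37°C. CD81-independent entry is also very inefficient and shouldn't favour either group much.

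You should therefore see clearly higher titres with the fusogenic protein, with empty vector at or near the detection limit. A gap of tenfold or more is a reasonable rough expectation, depending on fusion efficiency. Titres will probably stay well below those from fully permissive cells, since only mixed fused cells produce virus efficiently.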